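A single residue follows the phosphoserine in certain protein tails that bind 14-3-3 proteins. Remove it, and binding in cells can appear to be abolished, although a chemically phosphorylated version retains respectable affinity. The residue also helps a kinase attach the necessary phosphate, so the cellular assay exaggerates its contribution to the contact itself.

More generally, when one component serves two processes, removing it cannot tell us which process explains the outcome. The second must be measured separately, as in the following case.

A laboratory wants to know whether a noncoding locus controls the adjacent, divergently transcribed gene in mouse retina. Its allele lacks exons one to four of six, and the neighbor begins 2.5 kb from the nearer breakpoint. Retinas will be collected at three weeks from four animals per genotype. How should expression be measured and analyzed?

The missing DNA, like the missing residue, may serve twice, as a possible regulator and as the place where transcripts on either strand finish. An unannotated antisense promoter near the last two exons would survive, and its product could now continue into the divergent gene on that gene's strand. Higher counts would then be misread as release from repression.

Just as phosphorylation needs its own assay, so does termination. Prepare strand-specific RNA-seq libraries and display coverage through both flanking genes in wild type and mutant. Flag every transcript that retains a promoter but loses its end. Between breakpoint and neighbor, count reads on each strand, divide by window kilobases and millions of mapped reads, and ask whether any mutant excess could account for the neighbor's gain. Test continuity by strand-specific RT-PCR. If an extension is confirmed, describe the change as a property of the allele, with normal control still unproven.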